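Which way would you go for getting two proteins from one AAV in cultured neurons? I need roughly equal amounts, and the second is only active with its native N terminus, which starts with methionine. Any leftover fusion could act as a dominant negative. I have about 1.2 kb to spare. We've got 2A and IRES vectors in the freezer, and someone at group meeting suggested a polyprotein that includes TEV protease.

I'd use two separate cassettes, which gives you a native N terminus and no fusion. A second short promoter, such as human synapsin (about 470 bp), and a compact polyA fit your space. Use different promoters and polyAs to limit recombination, and check the ratio in transduced neurons, since you may need to swap a promoter to balance it.

If a several-fold shortfall of the second protein is tolerable, your IRES is quicker. Use wild-type EMCV (about 600 bp) with your start codon exactly at its native initiating ATG, because cloning sites can add residues or reduce expression.

I'd skip 2A, which leaves a proline on the downstream protein and some fusion in either gene order. With TEV, everything starts as the fusion you need to avoid, and much of it could stay that way. It cuts before methionine in vitro, but in cells a site right against a folded domain can be slow already, and methionine in place of the usual glycine can nearly stop cleavage.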